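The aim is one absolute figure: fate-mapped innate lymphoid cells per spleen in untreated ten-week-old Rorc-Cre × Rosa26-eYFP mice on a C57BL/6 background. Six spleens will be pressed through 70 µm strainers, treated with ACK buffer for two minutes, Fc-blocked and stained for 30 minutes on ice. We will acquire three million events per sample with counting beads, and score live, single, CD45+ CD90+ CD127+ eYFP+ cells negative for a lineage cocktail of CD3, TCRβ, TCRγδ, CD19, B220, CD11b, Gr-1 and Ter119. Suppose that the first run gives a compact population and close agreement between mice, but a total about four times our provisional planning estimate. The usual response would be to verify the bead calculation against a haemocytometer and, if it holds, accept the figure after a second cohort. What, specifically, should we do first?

Let's ask where extra cells could enter this number. Pressing spleens through a strainer, lysing and washing mostly lose cells, so they are poor explanations for an excess. Losing beads would inflate the total, and our planning estimate could simply be low. But a haemocytometer only checks how many splenocytes we have, and says nothing about the identity of those in our gate.

So what else could land there? Rorc-Cre is active in double-positive thymocytes, which means essentially all αβ T cells carry eYFP permanently. Most are also CD45+, CD90+ and CD127+. B cells and myeloid cells have several ways to fail our criteria, whereas T cells are excluded only by surface CD3 and TCR. Those stains target the same complex, so a cell with little surface receptor escapes them together. Staining on ice makes internalisation during the incubation unlikely, but it cannot reveal receptor that was already inside.

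If we assume a typical 25 million T cells per spleen, just 0.1% escaping would add 25,000 cells, which is substantial for so rare a population. They could look compact because they share all our positive markers, and they could agree between mice because the biology and handling are the same. A second cohort would reproduce that error. We haven't shown that contamination is present, but nothing in this run excludes it.

We should therefore first test the gated cells for T cell identity. We repeat the stain on one or two spleens, adding CD5 and intracellular CD3ε in their own channels, with conventional T cells as the positive reference. We fix with formaldehyde before permeabilising so that eYFP is retained. Cells strongly positive for both are very probably T cells and come out of the count, while a largely negative gate would support the higher figure. I'm confident this is the right first test, though not that it will explain the whole fourfold gap.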